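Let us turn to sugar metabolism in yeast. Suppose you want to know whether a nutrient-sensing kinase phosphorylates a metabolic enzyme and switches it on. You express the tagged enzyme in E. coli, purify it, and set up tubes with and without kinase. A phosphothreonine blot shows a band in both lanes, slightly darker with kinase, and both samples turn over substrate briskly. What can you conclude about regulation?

You can conclude very little, because leaving out the kinase does not guarantee an unphosphorylated control. Your enzyme spent hours in a bacterium that has Ser/Thr kinases of its own. It needs no kinase domain to pick up phosphate there, and it may have picked up enough to work. The evidence for this is sparse and qualitative, so treat it as something to test.

You make the missing baseline yourself, and that takes four samples. The first is the enzyme straight from purification. The second receives lambda phosphatase, with manganese, for two hours at 30°C. The third undergoes identical handling without phosphatase. For the fourth, you take stripped enzyme, purify away the phosphatase, and supply kinase and ATP for an hour. Now divide each phospho-band by its tag band, and assay equal quantities of enzyme.

When band and activity decline together and the kinase brings both back, phosphorylation probably activates the enzyme. Why insist on bringing them back? A damaged enzyme loses activity too. When the band disappears but activity remains, the phosphate is dispensable in this assay. And when the band will not budge, suspect nonspecific antibody binding or buried sites.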